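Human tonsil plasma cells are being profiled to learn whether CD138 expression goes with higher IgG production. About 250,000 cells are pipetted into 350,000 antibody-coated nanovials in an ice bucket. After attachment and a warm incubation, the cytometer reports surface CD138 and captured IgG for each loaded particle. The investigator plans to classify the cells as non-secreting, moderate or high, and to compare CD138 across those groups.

Give the cells 25 µg/mL unconjugated anti-IgG before they meet the nanovials, wash it out cold after loading, and collect secretion for about 30 minutes at 37 °C.

The reason is that measured IgG equals loading background plus the resident cell's contribution, up to the nanovial's capacity. Warm plasma cells release roughly 10,000 antibodies per second, so even a small remainder on ice can label non-secreting neighbors permanently. Soluble antibody intercepts that background. It would equally intercept the resident's contribution, hence the wash. That contribution grows toward capacity, so longer collection merges moderate and high secretors.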